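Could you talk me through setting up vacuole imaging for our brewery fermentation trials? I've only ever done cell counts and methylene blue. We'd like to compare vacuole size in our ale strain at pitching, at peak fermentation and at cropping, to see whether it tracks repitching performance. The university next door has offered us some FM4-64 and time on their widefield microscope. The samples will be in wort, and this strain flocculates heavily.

Try this on spare yeast first, as cropped cells may stain poorly.

1. Stain about 10 million fresh cells with 20 µM FM4-64 in 100 µL of their own clarified wort for 30 minutes, dark, at fermentation temperature.
2. Wash, then incubate in that same wort without dye. Water or fresh wort changes vacuole size. Allow 60 to 90 minutes for growing cells. Dye reaches the vacuole more slowly as growth stops, so try about three hours for cropped or stored pitching yeast. Your strain's timing may differ, so check that rings match the vacuoles in brightfield.
3. Just before mounting, disperse flocs with 20 mM EDTA, treating every sample identically.
4. Put 3 µL under a coverslip. Photograph brightfield and red rings at 100× with green excitation.
5. Measure vacuole area relative to cell area in Fiji for 100 cells per sample, across several fermentations, alongside methylene blue viability.

Photograph unstained cells immediately too, since vacuoles can change during staining. If rings are weak, try CMAC, a quicker vacuole stain.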